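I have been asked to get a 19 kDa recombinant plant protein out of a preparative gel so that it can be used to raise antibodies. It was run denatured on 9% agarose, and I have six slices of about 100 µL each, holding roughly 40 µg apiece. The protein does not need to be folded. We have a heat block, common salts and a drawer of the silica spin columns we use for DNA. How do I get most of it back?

My instinct is to treat these like DNA bands, but that would return little. Protein apparently binds the silica and then refuses to leave, possibly because oxidation during melting crosslinks it. So the step I cannot skip is adding a thiol before heating. Putting it only in the eluent will not rescue the yield.

For each slice, I will do the following.

1. I will add 1 mL of 7.5 M NaI and 400 µL of 3.75 M NaCl, giving 5 M and 1 M. Iodide supports binding better than guanidine, and NaCl helps further.
2. I will check the agarose dilution. Dividing 9% by 15 gives 0.6%, safely below the 0.8% above which recovery falls.
3. I will add 15 µL of fresh β-mercaptoethanol, about 1%, while the tube is still cold.
4. I will bring the pH just below 5, which modestly helps proteins under about 25 kDa, like mine.
5. I will heat only until the gel dissolves, then spin the liquid through a column in portions.
6. I will rinse with absolute ethanol, since water or 70% ethanol would wash protein away.
7. I will elute with 0.1% SDS in 20 mM Tris, pH 8. Plain Tris or water will not release it.

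I can hope for roughly three quarters back. However, the evidence comes from one laboratory, the mechanism is inferred, and the size of the thiol's benefit is uncertain. Before committing the slices, I will process a known amount with and without reductant. I will run equal proportions of input, desalted flow-through, rinse and eluate on SDS-PAGE beside an input dilution series. Protein in the flow-through would call for more salt or lower pH. Protein missing everywhere is probably still on the column, which would send me back to check my reductant and SDS eluent.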